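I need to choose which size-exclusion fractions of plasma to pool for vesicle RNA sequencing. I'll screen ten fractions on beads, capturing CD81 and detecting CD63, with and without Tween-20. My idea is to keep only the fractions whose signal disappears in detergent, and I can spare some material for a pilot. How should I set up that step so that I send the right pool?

That rule could discard your best fractions. Tween-20 can boost CD81/CD63 signal in one plasma vesicle standard, and yours might respond likewise.

Pilot the peak fraction untreated, with 1%, 5% and 15% Tween-20, and after 5 and 20 minutes of chilled sonication, which can take readings almost to baseline. Keep detergent equal between each sample, its blank and its calibrators. A usable treatment eliminates the combined signal while CD81 and CD63 each remain measurable alone. Screen with one that passes, and pool the fractions whose signal it removes.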